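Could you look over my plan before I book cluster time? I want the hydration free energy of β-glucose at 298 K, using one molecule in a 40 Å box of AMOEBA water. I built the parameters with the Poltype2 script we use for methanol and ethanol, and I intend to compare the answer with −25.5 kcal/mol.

A script inherited from methanol and ethanol probably shrinks hydroxyl oxygen quadrupoles to 60–70%. That suits those alcohols, but across five hydroxyls it weakens hydrogen bonding enough to leave you about 4–6 kcal/mol less negative than your target, which is itself uncertain.

Compare your final file with the unscaled multipoles and restore the oxygen quadrupoles to 100%. For a factor of 0.7, divide all their components by 0.7. Leave the hydrogens alone, then launch. The price is poorer diffusion in concentrated glucose, which your single-molecule box will not encounter.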